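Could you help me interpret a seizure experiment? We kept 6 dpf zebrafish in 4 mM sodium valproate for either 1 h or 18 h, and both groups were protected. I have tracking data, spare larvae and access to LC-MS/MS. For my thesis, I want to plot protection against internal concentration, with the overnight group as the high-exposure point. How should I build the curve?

Measure the concentrations first, because overnight may be your low-exposure point. Uptake and elimination can change even in a constant bath. Expect whole-body valproate to run roughly 1 : 3 : 1 at 5 min, 1 h and 18 h. For your bath, plan on about 100 µM at an hour and a third of that overnight.

Assay briefly washed pools of at least six larvae at those times on three days, then plot protection against the matching measurements. Findings differ between laboratories, so let your own values set the order. Protection can persist as levels fall, which may rule out a single curve.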